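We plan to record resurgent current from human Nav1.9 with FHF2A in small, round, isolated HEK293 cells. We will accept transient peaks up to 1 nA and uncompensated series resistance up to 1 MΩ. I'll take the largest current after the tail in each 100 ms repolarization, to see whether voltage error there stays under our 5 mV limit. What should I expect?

Many would worry about poor clamp of distant membrane, but your compact, isolated cells take care of that.

More interesting is that a maximum over a long interval can collect something besides the process it is named for, and so overstate it. In Nav1.9, FHF-mediated resurgence peaks at about 2 ms, while a lasting current, probably window current, builds over tens of milliseconds even without FHF. Anyone quantifying resurgence must read the early part alone, without subtracting the late part.

Your maximum may well land on that late current, but this cannot change your answer. Voltage error is current times resistance, whatever the current's origin. Resurgence at up to a third of your transient gives roughly 0.3 mV, and even a slow current equalling the transient would give only 1 mV. Use the overall maximum as planned, and expect to pass comfortably.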